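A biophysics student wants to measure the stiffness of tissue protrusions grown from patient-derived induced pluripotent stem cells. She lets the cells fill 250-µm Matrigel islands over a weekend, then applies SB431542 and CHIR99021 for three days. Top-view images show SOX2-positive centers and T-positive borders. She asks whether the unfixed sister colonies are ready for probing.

The islands were already full when treatment began.

1. What shape should she expect? Most colonies will be domes, because confluent islands rarely protrude.

2. Do the markers show that the colonies are ready? They do not, since domes usually have the same pattern. She needs confocal side views showing a localized projection above a flat base.

3. What should she change? She should seed again and treat when islands are at least about half covered, with matrix still exposed. The optimum is uncertain, so she should compare several coverages in her line.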